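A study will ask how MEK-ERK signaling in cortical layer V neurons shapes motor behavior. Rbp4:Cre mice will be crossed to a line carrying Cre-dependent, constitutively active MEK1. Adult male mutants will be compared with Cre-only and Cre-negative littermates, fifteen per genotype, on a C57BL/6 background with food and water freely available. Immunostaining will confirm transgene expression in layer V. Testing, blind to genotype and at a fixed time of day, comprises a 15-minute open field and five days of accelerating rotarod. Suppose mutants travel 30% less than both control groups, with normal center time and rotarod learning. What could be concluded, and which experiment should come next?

A 30% reduction against both littermate groups would be hard to blame on Cre itself or on genetic background, and blinding and fixed testing times remove obvious procedural biases. Normal center time makes anxiety a less attractive explanation, while normal rotarod learning argues against gross incoordination. What remains is reduced spontaneous movement, which can reflect motivation, body weight, metabolism or general health as readily as motor circuitry.

That makes the reach of the driver important. Rbp4:Cre is used as a layer V line, but its selectivity within cortex does not make it exclusive to cortex. It also labels cells elsewhere in the brain, including the dentate gyrus, and native Rbp4 is strongly expressed in liver and fat. The transgene need not reproduce that peripheral pattern, but a genetic cross permanently activates MEK1 wherever recombination occurs, at any age. Activation in metabolic tissues or hypothalamic circuits could produce a heavier or mildly unwell mouse that explores less yet still performs when placed on a rotating rod. This is a risk that neither control group addresses, since neither expresses active MEK1, and staining layer V cannot show absence elsewhere.

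I could therefore conclude that activating MEK1 in the Rbp4:Cre lineage reduces open-field locomotion in adult males, without a detected rotarod learning deficit. I could not yet assign the effect to layer V, so corticospinal tracing or cortical recordings would be premature. A survey of other tissues might reveal additional expression, but would not establish which site causes the behavior.

My next experiment would restrict the manipulation anatomically, by injecting a Cre-dependent active MEK1 virus or a reporter-only control bilaterally into the sensorimotor cortex of neonatal Rbp4:Cre mice. Early delivery preserves much of the developmental exposure. I would repeat the adult tests, recording body weight in both this cohort and the original cross. Reduced travel at normal weight would support a layer V contribution and justify circuit work. Normal travel despite good cortical expression would leave embryonic or broader cortical effects possible, but would send me outside the cortex first, particularly if the original mutants differ in weight.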